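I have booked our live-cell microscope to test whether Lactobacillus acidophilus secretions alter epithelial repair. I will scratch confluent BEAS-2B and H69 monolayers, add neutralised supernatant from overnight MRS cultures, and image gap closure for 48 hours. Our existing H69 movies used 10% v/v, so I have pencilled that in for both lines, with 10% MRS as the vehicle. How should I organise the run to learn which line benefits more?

Spend the first session finding how much broth the monolayers can bear. By MTT, BEAS-2B can lose half its signal within a day in about 3% MRS, a tenth of the level needed for H69. Two days is harsher still. At 10%, a gap may stay open because the vehicle has injured the cells, and a similarly injured control cannot reveal how healthy cells would have responded.

1. Set up pilot monolayers with the confluence, medium and 48-hour exposure intended for filming. The figures above rest on sparse MTT evidence, and confluent sheets may behave differently.

2. Make 4% vehicle from 80 µL of uninoculated, pH-matched MRS and 1,920 µL of medium. Carry 1 mL into an equal volume repeatedly, ending at 0.0625%. Prepare supernatant alongside it. Give both lines the whole series, and take H69 up towards 40% if you want its limit.

3. Read viability on companion wells using 100 × (treated − blank)/(untreated − blank). Film scratched vehicle and untreated wells too.

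4. For each line, accept broth doses that retain roughly 90% viability and near-normal closure. A viability drop of at least 30% is cytotoxic. Be prepared for BEAS-2B to qualify only well below 1%.

5. Run the main experiment at doses accepted for both lines, with untreated, vehicle and supernatant wells. Treat any 10% wells as a historical reference.

6. Divide the closure rate in supernatant by that in matching vehicle, and compare these ratios across independent runs. Display both curves relative to untreated wells. Where they overlap, no bacterial effect has been demonstrated.

Should the permitted doses prove too dilute, collect the fraction held back by a 10 kDa filter and make it up in cell medium, then titrate again. That allows more exposure to vesicles and large molecules, at the cost of any small metabolites that influence repair.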